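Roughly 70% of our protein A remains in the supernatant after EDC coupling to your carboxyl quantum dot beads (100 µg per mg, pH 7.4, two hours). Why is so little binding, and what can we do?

You may simply be offering more than the beads can hold. The missing 30% is 30 µg per mg, and a protein A layer is roughly 1 to 2 mg per square metre. For 200 nm polystyrene beads that means about 30 to 60 µg per mg, and larger beads hold less.

1. Check for saturation first by offering 20, 40 and 100 µg per mg. If the bound amount levels off near 30, coupling is fine and you can use about 40.

2. The pH may be limiting. Protein A has a pI near 5, so the beads repel it at 7.4, where EDC activation is also inefficient. Activate for 15 minutes in 25 mM MES, pH 6, with fresh EDC and sulfo-NHS at about 5 mM each. Wash, then couple for two hours at pH 5 to 5.5, watching for aggregation.

3. The reagents may be at fault. Replace EDC that has been damp, and desalt the protein if it contains Tris, glycine or azide.

If binding stays low for the bead size, surface dots may be blocking carboxyls, even with a high titrated count. Compare with dot-free beads by binding toluidine blue, washing, releasing it in SDS and reading the supernatant.

EDC and NHS can also distort supernatant protein readings, so include a blank reaction without protein. Judge the final beads by how much rabbit or human IgG they capture. If the current batch captures enough for your assay, use it.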